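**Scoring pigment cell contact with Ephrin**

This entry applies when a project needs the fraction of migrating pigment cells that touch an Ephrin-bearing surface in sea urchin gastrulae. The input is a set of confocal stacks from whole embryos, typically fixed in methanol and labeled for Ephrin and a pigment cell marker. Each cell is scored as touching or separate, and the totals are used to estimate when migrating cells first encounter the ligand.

Such stacks record what fixation spares. Methanol and routine formaldehyde leave ectoderm stained but lose its Ephrin-rich basal cytonemes, so cells up to 15 µm away may falsely score as separate.

1. Drain live embryos, because seawater calcium consumes EGTA.
2. Fix for 20 minutes in at least 20 volumes of PEM fixative to preserve cytonemes. Start with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8.
3. Verify projections with phalloidin and recheck the pigment marker, because this recipe needs local testing.
4. Count cytoneme contacts too, because these threads carry most Ephrin signal.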